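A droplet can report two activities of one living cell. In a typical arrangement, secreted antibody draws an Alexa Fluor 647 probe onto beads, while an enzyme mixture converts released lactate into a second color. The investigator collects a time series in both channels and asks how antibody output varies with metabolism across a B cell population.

First run live cells with and without the enzymes. Together, cells and mixture can destroy the dye, an effect established only for mouse B cells and one kit. Cell-free standards miss it, and bead-to-droplet ratios can mask it. From whole-droplet intensity, calculate percentage loss as 100 × (initial − lowest later value) / initial. Flag losses beyond the median plus three standard deviations of occupied, enzyme-free droplets. Report the flagged fraction, treating its secretion as unmeasurable. Excluding these cells favors low lactate release, so when many fade, take population antibody results from the enzyme-free run.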